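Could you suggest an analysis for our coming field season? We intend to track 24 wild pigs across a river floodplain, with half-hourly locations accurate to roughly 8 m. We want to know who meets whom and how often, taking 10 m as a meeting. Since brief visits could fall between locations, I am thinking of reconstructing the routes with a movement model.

Collars record imperfect snapshots, from which the model estimates one animal's route at a time. Expect more connected pairs. However, direct rates between some group-mates are known to fall after interpolation in one similarly tracked pig population.

First calculate rates from the recorded locations. Next predict every minute, crediting each half-hour containing a contact. Tally the pairs gained, lost, increased and decreased, since totals can conceal declines. Recheck declining pairs with the input fixes, timestamps, distance and time limits, and daily denominator all matched. Wherever a shortfall remains, publish both rates in your floodplain network.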